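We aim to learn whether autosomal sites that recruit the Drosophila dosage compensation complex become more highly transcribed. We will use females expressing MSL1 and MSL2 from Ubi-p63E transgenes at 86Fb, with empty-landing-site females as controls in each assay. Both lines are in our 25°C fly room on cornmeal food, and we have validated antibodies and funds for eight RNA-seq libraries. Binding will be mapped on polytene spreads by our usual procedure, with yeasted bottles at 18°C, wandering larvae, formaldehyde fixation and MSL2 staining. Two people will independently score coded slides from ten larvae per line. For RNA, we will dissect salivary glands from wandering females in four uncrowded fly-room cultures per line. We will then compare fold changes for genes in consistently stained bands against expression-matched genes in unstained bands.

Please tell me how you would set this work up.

The comparison depends on the stained bands being bound in the glands that are sequenced, and much of the design supports that. Tissue, sex and stage agree between assays. Empty-landing-site females account for the insertion background and nonspecific staining, coded slides limit scoring bias, and four cultures per line make good use of eight libraries. Upregulation of the female X could shift library normalization, but that should affect stained and unstained autosomal genes alike and largely cancel in the matched comparison.

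The rearing conditions, however, do not agree. The usual polytene procedure uses yeasted bottles at 18°C, while the RNA comes from fly-room cultures at 25°C. Temperature and nutrition can alter transgene output, polyteny and chromatin state, and a ubiquitin promoter cannot be assumed to be indifferent to them. Autosomal sites are probably weak ones whose occupancy depends on how much complex is available. Bands scored at 18°C might therefore be unbound at 25°C, or supposedly unstained bands bound, blurring a real effect into an apparent null. I cannot say how far the map would shift, but control females lack the complex and could not reveal it. Spreads from 25°C larvae may be somewhat less handsome, though they should be scorable.

A remaining limit is that a band can contain many genes, only some of them bound. That dilutes the average response and makes a null result less decisive, but it does not undermine a positive one or justify a different mapping method on this budget.

I would take the larvae for both assays from the same four uncrowded 25°C cultures per line, drawing the ten for spreads from across those cultures when the RNA glands are collected. Define the stained bands from those slides, and keep the fixation, scoring, sequencing and expression-matched comparison as proposed.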